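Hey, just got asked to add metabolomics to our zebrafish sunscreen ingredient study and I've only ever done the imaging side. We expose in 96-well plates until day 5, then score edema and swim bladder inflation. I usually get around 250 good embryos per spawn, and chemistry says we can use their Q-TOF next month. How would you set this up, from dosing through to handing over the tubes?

I'd freeze one scored larva per tube. On a sensitive Q-TOF, one can give as many usable features as a pool, and pooling blends affected and normal larvae that may differ metabolically. Coverage varies between labs, so first send trial tubes of one, two and ten larvae. Pool only if singles clearly lose filtered features or metabolites you need.

Run vehicle and two concentrations, with 12 larvae per group, four from each of three spawns, including normal and affected animals. Plating 16 embryos per group per spawn covers losses. Add about 30 vehicle embryos per spawn for a QC pool. Keep the top dose below that causing severe edema or delay, or you'll mostly measure sickness.

Dose from about 6 hpf, one embryo in 200 µL per well, with matched DMSO at 0.1% or less and groups mixed across plates. Renew daily and don't feed. Many UV filters stick to plastic, so save medium to check concentrations, and switch to glass if losses are large.

On day 5, score first, then collect at a consistent time, alternating between groups. Skip tricaine or standardize it. Rinse each larva twice quickly in clean medium, remove all liquid and freeze in liquid nitrogen. Store at -80 °C. Practice on spares until each tube takes under two minutes.

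Ask chemistry now which tubes fit their homogenizer and whether they'll extract, for example by freeze-drying and bead milling in 500 µL of 80% isopropanol with internal standards. Deliver on dry ice with larva-free rinse blanks, some test compound and a sheet listing each larva's dose, spawn, well and scores, and request one randomized run with pooled QCs diluted to one larva equivalent.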